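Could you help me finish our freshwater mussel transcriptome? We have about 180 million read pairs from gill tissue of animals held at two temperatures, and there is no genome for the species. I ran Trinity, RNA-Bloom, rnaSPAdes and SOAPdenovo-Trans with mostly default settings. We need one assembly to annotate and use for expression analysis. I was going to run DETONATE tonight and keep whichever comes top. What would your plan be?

I would widen the evaluation, because choosing that score comes close to choosing your assembler in advance. DETONATE's RSEM-EVAL mostly follows completeness, and its size penalty does not reliably stop heavily duplicated or misassembled sets from scoring well. It tends to like Trinity and RNA-Bloom. TransRate favors correctness and low duplication, forgives fragmentation, and often prefers SPAdes. The order can almost flip between them.

1. Remove contigs under 200 bases from all four assemblies. Run RSEM-EVAL and TransRate with exactly the same reads, and put the rankings side by side. Findings vary among labs and the scores sometimes agree, so this tells you whether the conflict affects your mussels.
2. Run BUSCO with one lineage set, keeping the single-copy, duplicated, fragmented and missing fractions apart. A completeness threshold alone would also let a bloated assembly pass.
3. Assess redundancy from duplicated BUSCOs and TransRate's fraction of uncovered bases. Expect a few percent duplicated BUSCOs in a lean assembly and perhaps a third in a very redundant one. Real isoforms and paralogs contribute, so judge the four against one another.
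4. Assess full-length recovery from complete BUSCOs and known mollusc proteins covered almost entirely by one contig. Pooling contigs would conceal broken genes.
5. If the rankings conflict, drop the clearly fragmented or incomplete candidates, then take the least redundant of those with similar completeness. Accept more redundancy if isoforms become your aim, or weight TransRate more if false transcripts would be expensive.
6. If only redundant candidates are complete enough, cluster them and evaluate again. Duplication should fall while complete genes remain. A worse RSEM-EVAL score alone is no reason to undo this.
7. Inspect contigs that match unrelated proteins, since lean assemblies can still contain chimeras.

Report both scores and the compromise you made. The selection rule and cleanup are practical advice, and their effect on annotation and expression accuracy is untested.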